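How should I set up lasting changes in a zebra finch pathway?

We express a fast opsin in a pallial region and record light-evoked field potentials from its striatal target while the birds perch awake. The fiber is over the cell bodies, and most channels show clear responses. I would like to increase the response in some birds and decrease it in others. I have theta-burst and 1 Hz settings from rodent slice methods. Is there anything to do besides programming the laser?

Yes, you need to establish whether either setting does anything in your birds. Slice recipes have a mixed record across labs working in awake animals, and nobody knows why. Theta-burst can potentiate mouse thalamic input to cingulate cortex. Yet in the mouse orbitofrontal projection to dorsomedial striatum, theta-burst and 5 Hz leave responses about where controls are, while several minutes at 60 Hz depress them strongly. That picture rests on little evidence and may not apply to finches, so run this screen.

1. Assign birds to your two candidates, to a sustained high-frequency train that your opsin can follow, or to test pulses only. Keep session timing identical. The last group is essential, because a drifting response can imitate the effect you want.
2. Start with 15 ms test pulses every five seconds. Fix the power beforehand at a level giving dependable responses. Roughly 8–30 mW suits mice, but find your own range.
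3. Collect 30 minutes of responses, apply the protocol, and collect another 30.
4. Take the peak-to-peak amplitude within 100 ms after each pulse. Retain channels whose baseline responses significantly exceed the same measure in the 100 ms before the pulse.
5. Bin by minute and calculate 100 × amplitude / mean baseline amplitude.
6. Average channels within each bird, since they are correlated. Report the change in stimulated birds minus the change in controls, with a confidence interval.

Before trusting a flat result, verify evoked spiking and show that some manipulation can shift the response. Before trusting a change, check whether the birds' movement changed too, and bear in mind that altered excitability under the fiber can look like synaptic plasticity.

Finally, don't treat similar frequencies as interchangeable. Theta-burst with 50 Hz bursts may total 400 pulses, whereas five minutes at 60 Hz delivers 18,000. Each needs its own test.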